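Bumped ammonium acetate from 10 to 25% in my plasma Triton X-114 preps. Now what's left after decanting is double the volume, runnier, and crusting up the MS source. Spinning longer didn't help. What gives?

Most likely you now have three layers. At 20 to 30% ammonium acetate, the detergent phase in plasma preps can sit between two aqueous layers, probably partly because salt makes the water denser. Decanting removes only the top one, however long you spin. The brine left underneath explains the volume, the runniness and the crust: ammonium acetate is volatile, but can deposit at that load, and the brine carries nonvolatile plasma salts too.

The other candidate is salted-out protein trapping liquid, which would look like an opaque, fluffy layer or a ragged interface.

I'd go back to 10%, where the detergent collects at the bottom. If you really need 25%, decant the top layer, then pass a microsyringe to the tube bottom and slowly withdraw the lower aqueous layer before measuring or diluting the extract.

If you raised the salt for better recovery, try this:

1. Run spiked plasma at 10, 15, 20 and 25%, with a plasma-free tube at each level. Keep the Triton and incubation constant, and spin warm.
2. Count the layers before pouring, since the salt level that gives three may vary with your conditions. A viscous band with liquid beneath it, or suspended droplets, points to density. Flocs found only in plasma point to protein.
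3. Take the lowest salt level giving two clean layers and acceptable recovery. For protein, also dilute the plasma two- to threefold first.
4. Chill briefly to stiffen the compact phase, decant, and remove the last droplets with a fine tip.
5. If salt carryover persists, redissolve the phase in cold water, rewarm to 37 to 40 °C and spin again. Check recovery, since washing loses polar analytes.

For ionisable analytes, adjusting pH to favour the neutral form often gains more than extra salt. Any unpoured preps can be diluted to 10% salt with 1.5 volumes of water, rewarmed and respun.

Clean the source before judging the results, and divert both the early salt front and the Triton elution window to waste. Repeat the affected samples, since dilution and ion suppression will have changed their response.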